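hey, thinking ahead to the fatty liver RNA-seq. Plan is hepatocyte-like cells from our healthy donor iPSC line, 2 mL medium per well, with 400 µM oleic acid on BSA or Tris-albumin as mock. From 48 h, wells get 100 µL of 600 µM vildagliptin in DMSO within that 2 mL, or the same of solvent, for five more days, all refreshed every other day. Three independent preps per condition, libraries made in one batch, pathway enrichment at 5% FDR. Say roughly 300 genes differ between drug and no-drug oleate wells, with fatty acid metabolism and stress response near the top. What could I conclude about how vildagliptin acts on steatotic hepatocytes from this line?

The obvious reading is that vildagliptin shifts lipid handling and stress pathways in steatotic hepatocytes, since the no-drug wells get the same solvent and the libraries share a batch.

What worries me is how much solvent that is. Putting 100 µL into 2 mL gives 30 µM drug, but also 5% DMSO, for five days. A usual vehicle level is about 0.1%, and even protocols that deliberately use DMSO to maintain hepatocyte differentiation generally stay around 1–2%. At 5%, roughly 0.7 M, I'd expect substantial stress, altered membranes and lipid metabolism, widespread transcriptional changes and probably cell loss.

Matching the solvent means your 300 genes could still reflect a real drug effect. However, it would be an effect in DMSO-injured cells, or whichever ones survived, and the subtraction can't remove the ways DMSO changes their response to oleate or drug. Fatty acid metabolism and stress response are exactly where that would show up.

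So as planned, you could only say that vildagliptin alters expression in oleate-treated cells under 5% DMSO, which wouldn't establish how it acts on steatosis in this line. Make a 30 mM stock and add 2 µL per 2 mL, giving the same dose at 0.1% DMSO, or use an aqueous stock, since vildagliptin is water soluble. Match the vehicle, and confirm viability and lipid loading at day seven before making libraries.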